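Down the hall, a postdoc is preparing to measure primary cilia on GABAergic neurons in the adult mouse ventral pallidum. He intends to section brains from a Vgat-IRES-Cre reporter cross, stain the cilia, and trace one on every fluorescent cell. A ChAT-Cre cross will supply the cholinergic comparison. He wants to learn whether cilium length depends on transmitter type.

His GABAergic sample is the weak point. A Vgat-IRES-Cre cross can also label most cholinergic neurons here, which would shrink any difference in length. That is documented only for a ZsGreen reporter, but he should assume it for his. Adult Cre-dependent virus largely avoids the problem, while ChAT-Cre crosses are usually as specific as virus. Because labs disagree, he should stain both groups for ChAT, expecting minimal overlap with Vgat virus and about 90% or more with ChAT-Cre. He should then trace cilia in injected Vgat adults and his existing ChAT cross.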